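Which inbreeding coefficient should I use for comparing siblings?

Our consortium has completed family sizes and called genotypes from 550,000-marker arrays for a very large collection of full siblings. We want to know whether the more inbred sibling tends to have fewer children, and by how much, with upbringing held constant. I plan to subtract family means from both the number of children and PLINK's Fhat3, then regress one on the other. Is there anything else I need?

That slope would probably understate the effect. Comparing siblings controls shared upbringing, but Fhat3 (F_UNI) still includes chance homozygosity at common SNPs, which is noise if rare recessives are responsible. You keep roughly var(F_ROH)/var(F_UNI) of the slope, using within-family variances.

Switch to F_ROH by adding up each sibling's runs of homozygosity longer than 1.5 Mb and dividing by 3,000 Mb. Regress within-family deviations in offspring number on F_ROH deviations, adjusting for age and sex. Reports on the two measures conflict, so also enter both and check that F_ROH takes most of the effect.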